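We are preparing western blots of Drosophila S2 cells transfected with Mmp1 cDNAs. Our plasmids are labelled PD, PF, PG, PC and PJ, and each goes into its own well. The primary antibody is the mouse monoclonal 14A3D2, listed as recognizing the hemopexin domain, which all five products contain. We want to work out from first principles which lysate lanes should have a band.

A band requires an expressed protein carrying the antibody's epitope. That epitope came from somewhere in the immunogen, so only a protein containing the entire immunogen is sure to contain its sequence. Here the immunogen continues past the hemopexin domain, and possessing the domain therefore guarantees nothing.

Next, antibodies cannot see untranslated regions. Translating the plasmids reduces PD, PF and PG to one secreted protein, the form used for immunization. All three lanes should be positive.

Now align the other two against the full immunogen. GPI-anchored PC shares the domain and about 30 further residues. The shorter PJ lacks that extension. Both are partial matches, so sequence alone leaves them undecided.

To decide, express tagged versions beside empty vector, placing PC's tag just upstream of its anchor signal. Probe with 14A3D2 and rabbit anti-tag in two fluorescence channels, so that failed expression cannot pass for failed binding.

The antibody recognizes PF and PC but misses PJ. Subtracting PJ's sequence from what PF and PC share leaves the short extension as the likely epitope. Confirming that inference takes a deletion or peptide competition.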